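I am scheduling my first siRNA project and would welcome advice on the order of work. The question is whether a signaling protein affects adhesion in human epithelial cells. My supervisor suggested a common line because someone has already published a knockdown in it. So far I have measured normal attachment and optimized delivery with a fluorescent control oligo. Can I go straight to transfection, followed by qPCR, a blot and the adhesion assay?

Best answer: Make the whole schedule conditional on showing that the line expresses your gene. Even a published line can contain almost none of the target, in which case any phenotype is probably off-target. Your checks could miss this, since relative qPCR scales even a trace signal to one and an antibody may recognize another protein.

1. Start at your desk. Collect untreated or vehicle samples from several RNA-seq studies of the line. Supplementary tables on unrelated questions are ideal because your gene played no part in their selection. Flag uncertain cell identities and controls that received other treatments.

2. Convert each value to parts per million: 1,000,000 × your gene / the total for protein-coding genes. Put the modest housekeeping gene TBP beside it, and trust zeros only where such genes are well detected. Counts, TPM and FPKM treat length differently, so think in powers of ten.

3. Make the key decision now. A gene that stays below roughly one part per million across studies is probably unexpressed. Let that outweigh the paper, and shortlist other lines.

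4. Measure your stock and the shortlisted lines with intron-spanning qPCR. Include a positive sample, a reaction without reverse transcriptase and one without template. Look at the Ct values themselves, then compute 2^−(Ct target − Ct TBP). Rough warning signs are a Ct in the mid-thirties or a ratio of 1/32 or less. Blot with an antibody proven on positive and negative lysates.

5. Transfect only where expression is clear. Otherwise, move to an expressing line or overexpress the gene against an empty vector. Overexpression asks whether the protein can change adhesion, and leaves open whether it is normally required.

6. Accept a knockdown phenotype once the protein falls, separate siRNAs agree and an siRNA-resistant construct restores adhesion.

Low public values do not refute the paper. Some rare transcripts matter, cultures diverge, and a stimulus may switch the gene on. If your own cells convincingly express it under adhesion assay conditions, go ahead.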